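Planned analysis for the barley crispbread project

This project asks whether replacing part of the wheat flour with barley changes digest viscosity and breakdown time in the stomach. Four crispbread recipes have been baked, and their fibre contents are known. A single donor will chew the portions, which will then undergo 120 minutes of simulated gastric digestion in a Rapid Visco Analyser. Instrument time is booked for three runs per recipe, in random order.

Every run will use the standard paddle in a cup fitted with three vertical plastic baffles (1 × 1 × 50 mm, spaced at 120°). They cut the minimum gap from 1.9 mm to about 1 mm. Without them, the chewed mass can rotate with the paddle, delaying breakdown and making readings unrepresentative. Trimming the paddle would probably worsen this.

Samples of about 25 ml, at 12.5% solids and pH 3 with pepsin, will be stirred at 120 rpm and 37 °C. These settings are not proven optima, so we will first inspect a practice run for riding lumps, jams and loosened baffles, adjust if needed, and then hold the setup constant.

The primary outcome is final apparent viscosity, read from the baseline and used only to compare recipes. The secondary outcome is the time at which spikes cease in the raw, once-per-second record. Spikes probably arise when fragments catch between paddle and baffle, so they suggest relative disintegration speed without measuring fragment size or number. To verify breakdown, we will neutralise each digest with bicarbonate and wet-sieve it the same day through meshes from 3 mm to 0.25 mm.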